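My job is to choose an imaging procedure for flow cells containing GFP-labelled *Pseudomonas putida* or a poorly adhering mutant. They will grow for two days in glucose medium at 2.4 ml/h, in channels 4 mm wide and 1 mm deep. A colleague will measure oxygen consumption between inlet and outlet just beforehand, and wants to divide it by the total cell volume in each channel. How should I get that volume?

An image will lump together what is anchored and what is only lying there, and that normally exaggerates incorporation. At this gentle flow I may well see loose mutant clumps. If I were measuring biofilm formation, they could make a nearly helpless strain seem moderately capable.

But what is the number for? It is the denominator for oxygen used by the whole channel, and a cell respires whether or not it grips the glass. Loose cells belong in this total, so mistaking one for an attached cell changes nothing.

I'll keep the pump at 2.4 ml/h, take full-depth stacks at positions spread across each channel, and scale up to total cell volume.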